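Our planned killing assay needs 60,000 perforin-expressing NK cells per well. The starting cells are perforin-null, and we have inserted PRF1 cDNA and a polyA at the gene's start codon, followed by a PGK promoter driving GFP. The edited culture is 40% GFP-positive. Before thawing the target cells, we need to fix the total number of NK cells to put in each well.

We will calculate cells per well as 60,000 divided by the perforin-positive fraction, measured by intracellular staining with unedited background subtracted. Using GFP would suggest 150,000 cells, yet these might contain almost no expressers. A downstream promoter can keep GFP bright while the native promoter yields no protein, even with a polyA between them. This risk is sparsely documented, so our stain will decide. If perforin is absent despite correct integration, extra cells cannot compensate. We will switch to a promoterless cDNA-P2A-GFP donor and stain again before plating.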